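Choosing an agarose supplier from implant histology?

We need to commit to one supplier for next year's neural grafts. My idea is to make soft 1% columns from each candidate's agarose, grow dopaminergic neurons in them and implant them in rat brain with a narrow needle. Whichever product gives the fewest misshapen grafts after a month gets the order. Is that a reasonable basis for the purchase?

Yes, once you protect the grafts going in. Open-needle implantation occasionally squashes the cell aggregates and crimps the axons of agarose grafts in rat brain. That rests on just a little qualitative microscopy, but a couple of damaged implants could reverse your ranking.

Sleeve the loaded needle in snug Isoplast 2510 tubing, its end heat-sealed, trimmed to 0.5 mm and given three lengthwise cuts. At depth, immobilize the needle, tug the sleeve upward to open it, then back both out over a motionless plunger. Do that for every supplier's columns and rank those results.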